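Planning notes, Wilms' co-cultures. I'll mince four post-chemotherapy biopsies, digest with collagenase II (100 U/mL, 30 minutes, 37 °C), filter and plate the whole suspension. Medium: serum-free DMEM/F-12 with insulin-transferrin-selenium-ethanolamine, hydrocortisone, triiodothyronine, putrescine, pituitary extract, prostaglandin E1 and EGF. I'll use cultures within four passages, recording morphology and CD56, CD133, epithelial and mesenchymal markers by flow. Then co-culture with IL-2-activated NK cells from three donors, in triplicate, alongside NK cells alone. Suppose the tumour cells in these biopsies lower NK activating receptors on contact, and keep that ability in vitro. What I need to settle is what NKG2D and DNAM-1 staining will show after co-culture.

The outcome depends first on which cells reach the co-culture. Plating the whole digest carries over fibroblasts, which can themselves dampen NK receptors. To make the attribution wrong, they would have to displace most of the tumour cells or supply most of the suppression. That is a real danger in serum over extended passage, but this serum-free, hormone-supplemented medium gives them little advantage, and four passages limit the opportunity. Morphology and flow should reveal a major takeover. Mesenchymal markers alone would not establish contamination, since Wilms' tumours have their own stromal component, particularly after chemotherapy, and CD56 would support tumour identity.

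Normal renal epithelium is also worth considering, because this medium supports it. It would need to be present in appreciable amounts, which is less likely in tissue taken from within the tumour than at its margin. A uniformly epithelial, CD133-rich, CD56-poor culture would justify checking for a tumour-specific genetic change, but nothing given suggests that this will be the usual result.

Hydrocortisone and prostaglandin E1 can also suppress NK cells. They would create a false difference only if present in the co-cultures and absent from the NK-only wells. Using the same medium and IL-2 in both removes that difference, and residual amounts on rinsed monolayers should be too small to matter.

Given that the tumour cells retain their contact-dependent activity, NKG2D and DNAM-1 staining should both be lower after co-culture than on the same donor's NK cells cultured alone. This will most likely appear as reduced median fluorescence, with a smaller or variable fall in the percentage positive, and its size will differ between tumours and donors. Gating on live CD45-positive, CD3-negative, CD56-positive cells will keep CD56-positive tumour cells out of the measurement. The plan should show the expected downregulation, reasonably attributed to the tumour-derived cells.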